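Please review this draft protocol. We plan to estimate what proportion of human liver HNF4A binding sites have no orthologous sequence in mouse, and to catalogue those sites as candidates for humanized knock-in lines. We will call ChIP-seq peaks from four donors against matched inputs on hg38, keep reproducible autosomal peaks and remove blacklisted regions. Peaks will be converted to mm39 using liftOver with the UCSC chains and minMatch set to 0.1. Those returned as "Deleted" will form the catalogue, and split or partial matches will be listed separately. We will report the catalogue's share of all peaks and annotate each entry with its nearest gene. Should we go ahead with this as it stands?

Let's start with what "Deleted" records. It tells us that liftOver found no usable chain alignment for a human interval. We would get that answer if the sequence had been inserted on the human lineage or lost on the mouse lineage, but also if mouse retained the orthologous DNA and the alignment missed it.

We can set some worries aside. Four donors, matched inputs and blacklist filtering should remove most spurious peaks. Gaps in mm39 are too scarce to explain much, and restricting ourselves to autosomes avoids the troublesome Y chromosome. A minMatch of 0.1 is permissive, and listing split and partial matches separately keeps those ambiguous cases out.

However, minMatch only governs how we use existing alignments and cannot recover one that was never made. Human and mouse differ by roughly half a substitution per neutral site, with many small insertions and deletions besides. At that distance, a few hundred bases of rapidly evolving enhancer can escape detection despite shared ancestry. The liftOver chains are also filtered to favour the best match, which can drop orthologues in duplicated or rearranged regions. We cannot assume these cases are rare among peaks selected precisely because they failed to align.

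That affects both aims. We would count diverged sites as absent, and we might build a knock-in at a locus where mouse already has the corresponding element, perhaps still bound by HNF4A. Nearest-gene annotation would not warn us.

So we should not go ahead as written, because the risk of false absences is built into the catalogue's definition. We should treat "Deleted" peaks as candidates, map their flanks to mouse and examine the intervening sequence using sensitive local realignment and a multispecies alignment with outgroups. We call a site absent only with positive evidence, such as mouse flanks joining across the missing segment or a primate-specific transposon insertion. We then report that supported fraction, with the unresolved sites shown separately.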